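At a glance, RNA staining in amputated tadpole tails can suggest that a gene switches on and then off. But cutting opens the notochord, a poorly permeable rod, and healing closes it again. The stain can rise and fade with reagent entry while the RNA is present throughout.

Kidney imaging can mislead too. Calcium dye placed beneath the organ's capsule fills proximal tubules but barely labels collecting ducts, probably for lack of access, so the ducts seem unresponsive. Both errors recur in every specimen prepared that way, since repetition does nothing to improve delivery.

Consider this in booking our plate reader.

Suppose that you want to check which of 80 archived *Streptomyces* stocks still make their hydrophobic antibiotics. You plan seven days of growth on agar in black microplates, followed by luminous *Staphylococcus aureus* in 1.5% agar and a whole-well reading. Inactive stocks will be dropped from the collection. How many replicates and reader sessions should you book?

Before counting plates, notice that your verdict also rests on a chemical penetrating its surroundings. The antibiotic is your stain or dye, and reporters at the well's edge are your hard-to-reach tissue. In agar they can go on glowing around a killed centre, apparently because hydrophobic compounds diffuse poorly. Three replicates could agree perfectly and still condemn a productive stock.

We advise replacing the overlay with 100 µL of reporter in nutrient broth, at 5 × 10⁵ CFU/mL. Then run triplicates, with a known producer, a nonproducer, reporter-only wells and reporter-free blanks on each plate. Incubate humidified at 30°C and book two sessions, 24 and 48 hours after addition. A stock that has lost production can still dim the reporter by competition, so pass only those at or below the blank mean plus four standard deviations. Weak producers can miss that cutoff, so test extracts in broth before discarding anything.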